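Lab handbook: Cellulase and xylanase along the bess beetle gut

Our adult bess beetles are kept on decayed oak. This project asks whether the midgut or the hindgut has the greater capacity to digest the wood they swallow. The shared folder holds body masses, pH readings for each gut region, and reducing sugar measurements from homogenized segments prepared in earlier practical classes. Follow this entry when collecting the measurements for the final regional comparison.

Compare luminal contents, because whole segments include wall enzymes that probably cannot reach the wood. The wall can hold most of the midgut's activity, enough to reverse the ranking, and normalization cannot correct this.

1. Weigh the beetles, then separate the midgut, anterior hindgut, and posterior hindgut. Pool two animals per replicate if material is scarce.
2. Put each segment in its own dish with about 100 µL of cold buffer at its luminal pH, so regions cannot mix.
3. Slit it lengthwise, including the midgut's peritrophic membrane, which encloses the wood. Rinse gently, since scraping would contaminate the contents with epithelial enzymes.
4. Put the fluid and every particle in one tube and the wall in another. Only then sonicate or bead beat. This order matters most, because homogenized fractions cannot be separated again.
5. Centrifuge at 20,000 × g for 10 minutes at 4°C and save the supernatant.
6. Wash the pellet with protease inhibitor solution, extract with mild lysis detergent for 10 minutes on ice, and clarify. Skipping this can lose about half the luminal activity in the anterior hindgut.
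7. Assay both extracts at the region's pH, with matching blanks to account for sugar already present. Record the substrate, since carboxymethylcellulose mainly reports endoglucanase and may behave differently from microcrystalline cellulose.
8. Calculate activity per gram as (µmol reducing sugar per minute) × (extract volume / assayed volume) / (pooled body mass). Add both extracts, then both hindgut compartments. Compare luminal totals within replicates. Report walls and compartments too, since a hindgut lead may depend on summing its parts.
9. Process intact segments from extra beetles. Lumen plus wall should roughly match them, and a shortfall suggests handling losses.
10. Calculate lumen / (lumen + wall) for each region. Evidence for reversal is thin and species differ. Similar shares mean whole segments rank adequately.

Report capacity only. Actual digestion also depends on retention time, and these assays do not measure lignin breakdown.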